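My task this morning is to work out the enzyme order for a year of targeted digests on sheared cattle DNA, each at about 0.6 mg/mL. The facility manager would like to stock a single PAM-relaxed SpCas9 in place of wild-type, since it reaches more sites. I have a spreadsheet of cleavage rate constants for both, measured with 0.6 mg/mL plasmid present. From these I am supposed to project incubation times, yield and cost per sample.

Every cost depends on yield, and plasmid rates cannot give me that. At equal mass, sheared genomic DNA might stop the relaxed enzyme detectably cutting at all. Even wild-type could keep a similar fast rate while leaving most target intact. Before ordering, I will run both with our cattle material at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL, sampling from seconds to two hours and fitting rates with free amplitudes. I cannot assume magnitudes from salmon DNA apply, so the budget will use the absolute fraction cut at a workable load.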